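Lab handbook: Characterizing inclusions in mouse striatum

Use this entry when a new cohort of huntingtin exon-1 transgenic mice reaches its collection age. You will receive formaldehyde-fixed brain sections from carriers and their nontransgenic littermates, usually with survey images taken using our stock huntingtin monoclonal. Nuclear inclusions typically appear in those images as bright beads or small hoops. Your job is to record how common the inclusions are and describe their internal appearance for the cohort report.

1. Look up the stock antibody's precise epitope, because it shapes the picture. Antibodies to the C-terminus or the mixed segment between the proline repeats favor rims and diffuse protein. Those to the pure repeats can reveal interiors but overlook some inclusions. Those to the N-terminal helix's hydrophobic face mainly show diffuse protein.

2. Test several proline-repeat clones on this cohort. Performance varies with the material and glutamine length, so one negative clone does not show that the interior is inaccessible.

3. **Apply a rim antibody and a proline-repeat antibody from different species to the same section.** This step matters most. A hoop seen with one clone may be solid with another, so the survey images alone support neither a structural claim nor a complete count.

4. Skip antigen retrieval and process littermate sections in parallel. Retrieval may shift the differences under examination, while littermates reveal nonspecific signal, including mouse IgG picked up by the secondary.

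5. Trace intensity through each inclusion's midpoint in both channels. This shows whether one signal persists where the other dips.

6. Log every inclusion found by either antibody, marking it ringed, filled or unlabeled for each. Nobody has established how many a single clone misses, so there is no correction factor.

7. Match the conclusion to the evidence. A hoop filled in the other channel argues against wholesale antibody exclusion, so record a difference in epitope availability. Hoops with all clones could reflect penetration, masking or lost epitopes. With only one antibody, record rim detection and note that this clone-dependent appearance demonstrates neither a vacant nor an impermeable center.

8. Make no claims about fold, quantity or toxicity from brightness. Aggregates probably gain signal because neighboring epitopes engage both arms of an antibody.

This guidance comes from mostly descriptive work in overexpressing cells and a single mouse model. Penetration may still be limiting in our sections, so compare staining near the cut surface with staining deeper down.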